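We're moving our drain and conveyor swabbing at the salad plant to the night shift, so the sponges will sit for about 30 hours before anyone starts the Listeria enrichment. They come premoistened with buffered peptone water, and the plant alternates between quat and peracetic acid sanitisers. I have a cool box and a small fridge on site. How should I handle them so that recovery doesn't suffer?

Switch to sponges in neutralising broth, because buffered peptone water won't reliably stop sanitiser residues killing Listeria during the wait. Thirty hours chilled is then acceptable.

1. Use Dey-Engley broth or an equivalent containing lecithin and polysorbate for quats, plus thiosulfate for peracetic acid. Check compatibility with your detection kit.
2. Swab at least three hours into production or before cleaning, doing conveyors before drains.
3. Bag sponges individually and put them straight into the cool box with wrapped ice packs.
4. Refrigerate at 1 to 5 °C with a logger, away from the back wall, where they can freeze.
5. Enrich in room temperature broth within 48 hours of swabbing.

Until new sponges arrive, add about 10 mL of sterile neutraliser to each bag immediately after sampling, and scale up the enrichment volume accordingly.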